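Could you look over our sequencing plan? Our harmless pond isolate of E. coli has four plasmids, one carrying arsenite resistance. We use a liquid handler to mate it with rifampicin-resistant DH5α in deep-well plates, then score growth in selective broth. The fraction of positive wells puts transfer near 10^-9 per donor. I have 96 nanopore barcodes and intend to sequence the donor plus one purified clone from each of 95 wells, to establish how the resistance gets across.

Spread those barcodes over three recipients. At your frequency, positive wells may reflect transpositions or plasmid fusions, and the recipient can determine which you recover, even among recA⁻ laboratory E. coli. Ninety-five flawless DH5α assemblies could all miss a route.

1. Dispense each of four independent donor cultures against counterselectable DH5α, HB101 and a non-K-12 strain.
2. Sequence the donor and 29 clones per recipient, taken from separate wells across the cultures.
3. Compare assemblies. A slightly larger plasmid that acquired the resistance suggests transposition, while two replicons on one molecule indicate fusion. Tabulate each recipient separately, adding a fourth if they disagree.
4. Transform each product type into one plasmid-free host, then mate it with both a common recipient and its original recipient. Include a wide dilution series, since every undiluted well may turn positive. A large frequency increase suggests that rearrangement limited the first round. No transfer suggests a missing helper.

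Evidence for recipient effects is limited and differs between laboratories, so let your three tables show whether your isolate has one.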